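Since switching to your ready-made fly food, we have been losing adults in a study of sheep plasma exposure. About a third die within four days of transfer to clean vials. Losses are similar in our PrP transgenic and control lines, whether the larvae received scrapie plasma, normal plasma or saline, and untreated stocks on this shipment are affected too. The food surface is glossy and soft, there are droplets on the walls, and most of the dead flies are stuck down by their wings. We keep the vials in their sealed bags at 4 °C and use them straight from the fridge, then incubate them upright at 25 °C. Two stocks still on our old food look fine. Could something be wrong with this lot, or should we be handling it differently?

The likeliest cause is condensation from using the vials cold, which leaves a wet surface that traps flies by their wings. Losses in untreated stocks, while those on your old food stay healthy, point to the food or its handling and away from the plasma or transgene. An overly soft lot is also possible, and a simple comparison should tell you which it is.

Let the bags reach room temperature before opening them, which takes about two to three hours. Then stand the vials out of the bag, with breathable plugs in, until the walls are dry and the surface has lost its wet shine, usually overnight. Stop before the food cracks or pulls away from the wall. Store the bags away from the back of the fridge, since freezing damages the gel and makes it weep.

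Move your surviving flies to dry vials today, using the old food if you have enough for every group. A strip of sterile filter paper pushed into the food absorbs moisture and gives them a perch. If you use CO2, keep the vials on their sides until the flies are walking. Aim for no more than about 20 adults per vial and roughly 60% incubator humidity.

To test the lot, put untreated flies on cold vials, warmed and dried vials, and your old food, with three vials of 20 for each, and count losses over four days. If the dried vials match the old food, the handling change is all you need. If they remain soft, weep, slump when tilted or still trap flies, stop using the lot. Send us the lot number, delivery date, photographs and counts so that we can investigate and discuss replacement, and keep one bag unopened.

For the study, record stuck flies as accidental losses and censor them in survival analyses. Losing a third may have selectively removed weaker flies, so confirm any climbing or survival result in a fresh cohort.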